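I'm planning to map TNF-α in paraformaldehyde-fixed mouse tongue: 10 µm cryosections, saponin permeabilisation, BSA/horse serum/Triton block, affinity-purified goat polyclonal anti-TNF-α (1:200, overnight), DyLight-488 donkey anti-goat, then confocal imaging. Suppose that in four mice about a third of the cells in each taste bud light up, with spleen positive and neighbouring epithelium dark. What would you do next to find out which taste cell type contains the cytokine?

A third of the cells suggests one lineage, plausibly type II, so double labelling comes next. Could the antibodies simply be sticking? General stickiness should light up whole buds or surrounding tissue, and you have a reproducible subset, dark neighbours and blocked sections. Cross-reaction with a lineage-specific protein is harder to exclude, so include a no-primary slide and, ideally, Tnf-knockout tongue in the same run.

I'd pair TNF-α with rabbit antibodies against NTPDase2 (type I), PLCβ2 (type II) and SNAP25 (type III), using cross-adsorbed donkey secondaries, and score overlap in sequential confocal stacks. If PLCβ2 matches, subdivide with T1R3 and gustducin. Lineage-restricted TNF-α remains the best working reading, so go ahead.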